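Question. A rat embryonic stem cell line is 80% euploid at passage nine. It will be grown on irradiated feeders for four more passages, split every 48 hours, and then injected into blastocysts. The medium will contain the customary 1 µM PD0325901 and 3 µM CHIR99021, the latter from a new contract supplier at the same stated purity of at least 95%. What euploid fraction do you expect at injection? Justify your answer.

Model answer. The starting figure belongs to one product, and the forecast concerns another with the same name. A specification controls only what it lists, so a sensitive process can shift abruptly when the source changes. Immunologists meet this with the protein alpha-1-antitrypsin. At equal concentrations, only some preparations make blood cells release something that damps an inflammatory signal, probably because purification leaves one thiol group in different states.

Here the changed material is CHIR99021, and the vulnerable process is chromosome inheritance. Answering "about 80%, since the cells are young" could badly overestimate euploidy and waste the injections.

No single figure is justified. The new product may be harmless, but one of comparable stated purity can lower euploidy to roughly 30–50% within three passages, without obviously affecting growth or death. Related impurities are a possible, unproven cause. The working stock should therefore stay in the old inhibitor while one karyotyped vial is divided between the two products for at least three passages. About 55 G-banded metaphases per culture should be scored blind. Switch only if euploidy meets the injection threshold and the confidence interval excludes an unacceptable drop, and karyotype again before injecting.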